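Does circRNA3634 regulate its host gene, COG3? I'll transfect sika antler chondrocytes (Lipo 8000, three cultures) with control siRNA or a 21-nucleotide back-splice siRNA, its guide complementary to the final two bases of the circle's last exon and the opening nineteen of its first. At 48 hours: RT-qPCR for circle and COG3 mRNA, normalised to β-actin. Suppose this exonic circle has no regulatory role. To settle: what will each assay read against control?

Let's start with what qPCR sees: how much of each RNA survives, whatever removed it. Because the circle is exonic, its first exon also sits in linear COG3 mRNA. Only the junction is unique, so we need to ask whether the guide depends on that junction.

We draw the target 5′ to 3′, with two bases of the last exon followed by nineteen of the first. The guide binds antiparallel, so its positions 1 to 19 pair with the first exon. That includes the seed at 2 to 8 and the cleavage site opposite 10 and 11. On linear COG3, at most positions 20 and 21 mismatch. Those would have to block cleavage to give us specificity, but they contribute almost nothing to Argonaute's target recognition. We have effectively made an ordinary COG3 siRNA.

So, assuming effective transfection, we expect both the circle and COG3 mRNA to fall against control, possibly by similar amounts, even though the circle regulates nothing. Direct cleavage would masquerade as positive regulation. We should centre the junction in the guide, with about ten bases on each side, and check that half-matched control siRNAs spare COG3. With a specific reagent, the circle should fall while COG3 stays near control.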